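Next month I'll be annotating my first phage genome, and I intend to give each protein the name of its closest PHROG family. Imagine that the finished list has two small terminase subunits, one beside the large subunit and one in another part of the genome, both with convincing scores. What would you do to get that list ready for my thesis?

I'd examine the distant copy first. One small terminase is the norm, and even a convincing score can't vouch for a family's name. Compare that protein's profile with pdb70, check how much of it aligns, and see what the surrounding genes do. Position alone shouldn't overturn a label that structures support. Mixed evidence, or just one small matching domain, warrants "function uncertain". Should a broad structural match and the surrounding genes both indicate a different job, list that job as putative, noting the former name, PHROG release and your reasons.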